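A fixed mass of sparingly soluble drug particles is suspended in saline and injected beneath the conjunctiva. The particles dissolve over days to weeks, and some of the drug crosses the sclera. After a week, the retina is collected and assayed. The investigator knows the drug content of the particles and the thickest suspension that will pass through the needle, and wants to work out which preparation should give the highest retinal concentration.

A quick calculation makes delivery proportional to scleral area and so favours a large bleb. It can get the direction wrong because it omits competing losses.

In a simple model, dissolved drug enters the sclera with rate constant a and escapes into conjunctival blood and lymph with rate constant c. Inward delivery is then roughly the dissolution rate multiplied by a/(a + c). Spreading can raise both constants, so this fraction need not improve. It may also exhaust the depot sooner, leaving less drug dissolving at sampling time. A compact deposit can therefore give higher late retinal levels, in practice by severalfold.

To make one, note that dose D at drug fraction f requires solids of mass D/f. At maximum injectable solids concentration C, the minimum volume is D/(fC). Inject posteriorly, as near that volume as is reproducible, and assay the needle output.

The mechanism is untested, and sparse evidence supports no scaling law. Check by varying only saline and assaying retina and depot early and late. An immediate depot shortfall suggests reflux or underdosing, while faster depletion suggests clearance.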